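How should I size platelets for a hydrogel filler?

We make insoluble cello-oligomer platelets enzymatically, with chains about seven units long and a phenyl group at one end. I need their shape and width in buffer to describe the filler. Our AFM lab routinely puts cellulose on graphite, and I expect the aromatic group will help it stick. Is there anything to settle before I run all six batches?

First image one batch on both mica and graphite. Related p-nitrophenyl sheets appear rigid on mica but round, soft and poorly tracked on graphite, at a deceptively similar height. Evidence is thin, and your end group may behave differently.

Spread 60 µL of a 4 mg/mL aqueous suspension on 1 cm² of freshly cleaved mica, air-dry for 16 hours, rinse, and tap gently under buffer. Dilute, never-dried deposition is untested. Favour mica unless your comparison argues otherwise, judging by trace–retrace agreement and outlines that survive rescanning, and keep one support throughout.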